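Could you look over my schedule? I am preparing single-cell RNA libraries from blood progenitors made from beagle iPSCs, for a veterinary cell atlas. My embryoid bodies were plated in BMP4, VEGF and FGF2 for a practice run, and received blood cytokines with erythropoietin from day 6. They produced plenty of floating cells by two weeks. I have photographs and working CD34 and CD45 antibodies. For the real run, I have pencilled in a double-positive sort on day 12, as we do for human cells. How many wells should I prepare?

Move the sort to day 7 before deciding on wells. In this dog protocol, CD34+CD45+ cells are most evident on days 6–7, just as round cells begin detaching, and they can be gone by day 9. They are already emerging when you add the cytokines. On day 12 you would have plenty of increasingly erythroid cells and possibly nothing in your gate.

That schedule rests on one protocol and apparently one line, so check your beagle cells first. Counting plating as day 0, stain sister wells on each of days 5–9, testing floating and attached cells separately. Multiply viable cells per well by the double-positive fraction, and book the day with the highest yield.

Divide the number of cells your libraries require by that yield, then add spare wells for sorting losses. Do not extend the culture to get more.

As precautions, keep the floating cells at the day 6 feed and pool them with the gently dissociated layer at harvest. Sort live, single, double-positive cells, and label them primitive-like progenitors in the atlas.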